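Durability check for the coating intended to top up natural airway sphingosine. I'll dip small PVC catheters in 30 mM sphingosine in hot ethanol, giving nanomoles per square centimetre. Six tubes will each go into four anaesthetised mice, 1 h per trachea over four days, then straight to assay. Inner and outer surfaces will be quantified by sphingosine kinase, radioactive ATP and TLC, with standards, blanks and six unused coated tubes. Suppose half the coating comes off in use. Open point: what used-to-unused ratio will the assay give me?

The kinase converts extracted sphingosine to radiolabelled sphingosine-1-phosphate, which TLC separates for measurement against standards. It cannot distinguish coating from mouse sphingosine, so the question is whether adhering mucus could contribute enough to matter.

A catheter small enough for a mouse trachea will carry perhaps a milligram of mucus. Free sphingosine in tissues and secretions is roughly in the range of picomoles to tens of picomoles per milligram. The coating supplies nanomoles on a tube with a surface area of around a square centimetre. Even allowing for four insertions, natural sphingosine should add a few per cent at most, probably less than the variation between dipped tubes.

Mucus could also retain some shed coating. To hide a 50% loss, however, much of the released material would have to stay in that small film, despite contact with the airway lining and four withdrawals. Most should remain in the mice, so I expect only a slight upward bias from this source.

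I will dilute extracts into the linear range of the standards, subtract blanks and express the results per unit area, comparing inner and outer surfaces with their unused counterparts. The outside may lose more through rubbing, so the overall figure should use the summed amounts.

If half the coating comes off, the assay should give a used-to-unused ratio of about 0.5.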